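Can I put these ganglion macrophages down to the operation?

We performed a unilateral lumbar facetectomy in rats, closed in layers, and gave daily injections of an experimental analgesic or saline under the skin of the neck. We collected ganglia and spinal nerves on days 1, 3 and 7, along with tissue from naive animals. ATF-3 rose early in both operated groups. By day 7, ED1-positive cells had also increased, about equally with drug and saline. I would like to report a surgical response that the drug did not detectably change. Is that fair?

A rushed answer would say that your saline group cannot represent surgery and would send you off to operate on more rats. That would waste animals, because your reading is sound.

The objection belongs to experiments that deliver a drug on an implanted carrier. A collagen sponge soaked in buffer can pull macrophages into nearby ganglia and nerves, probably without touching them. ATF-3 then offers false reassurance, since surgery alone can elevate it equally with fewer macrophages. The evidence for that is modest, but it justifies checking such experiments with an implant-free group.

You injected your drug at the neck and left no carrier beside the spine. Your saline rats already are that group, so proceed in the ordinary way.

1. Confirm from your records that the surgical exposure and injection schedule were the same in both arms.

2. Express ED1-positive cells per tissue area, separately for ganglion and nerve, with one value per rat for each tissue. Prefer these counts to bulk CD68 mRNA, which can be less sensitive.

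3. At each time point, take saline minus naive as the effect of the procedure, and drug minus saline as the effect of treatment. Give confidence intervals so that readers can see how large a drug effect remains possible. You have no implant term to estimate.

4. Run the same comparisons for ATF-3 as its own outcome. An early injury signal followed by macrophages at about a week fits a response to surgery.

5. Look at pain behavior and inflammatory transcripts, particularly around day 3, before suggesting that the cells do harm. Macrophages also take part in repair.

You can then write that facetectomy was followed by neuronal injury and macrophage accumulation, with no detectable change from the analgesic. Revisit the controls if you later switch to local delivery on a sponge.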